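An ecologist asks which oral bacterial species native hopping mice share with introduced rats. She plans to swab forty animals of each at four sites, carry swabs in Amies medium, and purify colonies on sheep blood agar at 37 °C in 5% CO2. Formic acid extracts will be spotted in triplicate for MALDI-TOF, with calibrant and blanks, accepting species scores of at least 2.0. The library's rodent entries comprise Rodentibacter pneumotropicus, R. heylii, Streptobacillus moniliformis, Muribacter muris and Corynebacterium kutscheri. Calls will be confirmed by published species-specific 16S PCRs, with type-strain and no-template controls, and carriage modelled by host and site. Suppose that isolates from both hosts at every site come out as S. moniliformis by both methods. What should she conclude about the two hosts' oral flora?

Both identification methods compare an isolate with organisms already known, and the listed references come largely from laboratory rats and mice. Hopping mice belong to a long-separated Australian lineage and may carry their own related bacteria. Identical processing therefore need not give equal accuracy in the two hosts.

Contamination is an unpersuasive explanation if the blanks and no-template controls are clean, particularly as the spectra come from purified colonies. Transport in Amies medium and growth on blood agar may lose fastidious organisms, which would understate carriage and diversity, but such losses would not create these positive calls.

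The stronger concern is that the library's rodent entries include only one Streptobacillus. MALDI-TOF reports the closest available match, and a sister species sharing many ribosomal protein masses could score above 2.0 with no competing entry to expose the mistake, though some laboratories find this and others do not. Such relatives exist, including S. notomytis, associated with hopping mice and also black rats, and S. ratti, associated with black rats. Triplicate spots would simply repeat any misidentification.

The PCR appears to provide independent confirmation, but it shares this weakness. The 16S gene is very similar across the genus, and primers designed before these relatives were distinguished may amplify them too. The type strain shows that the assay detects S. moniliformis, without showing that it rejects neighbouring species. Agreement at all four sites could therefore arise whether the hosts share one species or each carries its own, and modelling carriage cannot separate organisms already given the same name.

She can conclude with reasonable confidence that both hosts carry Streptobacillus, but there is a substantial risk that the apparent shared species is two or more distinct ones. Sharing remains possible but unproven, as does transmission from rats. Before naming a shared species, she should make one addition: sequence the genomes of representative isolates from each host and site, and compare them by average nucleotide identity with one another and with type strains across the genus.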